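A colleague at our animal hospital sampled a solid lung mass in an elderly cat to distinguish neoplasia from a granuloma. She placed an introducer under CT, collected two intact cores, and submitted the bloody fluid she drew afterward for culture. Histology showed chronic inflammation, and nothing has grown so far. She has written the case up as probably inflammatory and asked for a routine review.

Cancer remains possible, and this mass needs further investigation. Intact cores can bypass tumor, and the fluid was never examined for malignant cells. Next time, draw the aspirate through the introducer just before removal, save an unfixed portion for culture, and place the remainder in formalin for a cell block. Malignancy in either sample counts. Blocks detect fewer cancers overall but can recover roughly half of those that cores overlook. That estimate comes from limited human evidence, so compare both specimens with final diagnoses in our cats.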